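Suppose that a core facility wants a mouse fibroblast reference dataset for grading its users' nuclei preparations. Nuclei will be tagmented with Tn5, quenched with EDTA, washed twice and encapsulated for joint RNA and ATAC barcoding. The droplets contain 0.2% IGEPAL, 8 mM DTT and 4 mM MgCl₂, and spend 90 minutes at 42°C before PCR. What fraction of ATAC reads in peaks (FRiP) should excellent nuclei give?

The chromatin is marked at one moment, but the record is copied only after a long, warm wait. Unless a sample has been made inert, such an interval lets later products accumulate and pass for the original. During weeks of crystallisation in wet ethanol, a trifluoromethyl group can become a carboxylic acid, so that even a beautiful crystal holds the wrong compound.

The chemistry in a droplet is different, but it has its own opportunity to continue. Magnesium probably revives residual Tn5 just as detergent exposes more DNA, and leftover adapters may prime stray amplification. Expect a FRiP below what the nuclei merit, by an amount that must be measured. The facility would be building an artefact into its standard.

In this assay, 4 mM MgCl₂ recovers more RNA than 2 mM at the expense of FRiP. Keep the magnesium, but supplement the master mix to give 1 µM decoy duplex that the primers cannot amplify and 0.5 µM adapter-complementary oligonucleotide with a blocked 3′ end. Before adopting the reference, compare it at matched depth with unsupplemented 2 and 4 mM runs from the same nuclei. It should approach the first in FRiP and match the second in RNA yield.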